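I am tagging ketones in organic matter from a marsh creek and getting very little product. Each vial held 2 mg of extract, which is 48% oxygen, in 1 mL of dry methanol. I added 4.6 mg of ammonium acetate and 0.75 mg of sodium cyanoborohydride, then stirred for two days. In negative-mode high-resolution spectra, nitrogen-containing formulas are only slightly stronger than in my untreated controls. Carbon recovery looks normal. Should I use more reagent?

Yes, use more. Weak labeling of natural organic matter can also come from overdosing, which becomes a concern at several tens of ammonium equivalents per oxygen, with hydride raised in proportion. Your amounts rule that out. Each vial contains 2 × 0.48/16 = 0.06 mmol of oxygen, so you supplied about 1 equivalent of ammonium and 0.2 of hydride. That is a tenth of the usual starting dose.

Repeat with 46 mg of ammonium acetate in 1 mL of anhydrous methanol under argon. After 30 minutes, add 7.5 mg of cyanoborohydride. These amounts give 10 and 2 equivalents. Include the routine lower and higher doses and replicate reagent-free controls, and stir for 48 hours at room temperature.

Evaporate the solvent, then redissolve at pH 2 in a fume hood, since hydrogen cyanide may be released. After solid-phase extraction, confirm that nitrogen-containing signal and extracted nitrogen have both risen, and search for gains of 1.0316 Da per ketone. The reaction will still be incomplete, so report ketone abundance as an approximate lower bound.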